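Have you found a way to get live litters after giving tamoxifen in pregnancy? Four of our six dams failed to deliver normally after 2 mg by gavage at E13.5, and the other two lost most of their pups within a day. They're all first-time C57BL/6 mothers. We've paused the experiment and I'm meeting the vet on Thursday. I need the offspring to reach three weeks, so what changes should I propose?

The most dependable approach is caesarean delivery with fostering, because tamoxifen disrupts labor and can impair lactation and maternal care. I'd propose these changes:

1. Mate experienced CD-1 foster mothers to deliver one to two days ahead. At E19 to E19.5, euthanize the treated dam by a vet-agreed method that avoids depressing the pups, and deliver them immediately. Clear their airways, warm and stimulate them until pink, then rub them with foster bedding. Keep litters to about six to eight.
2. Pilot 0.5 and 1 mg tamoxifen, checking that recombination remains adequate.
3. Give progesterone alongside, commonly at half the tamoxifen dose. It can reduce pregnancy loss, but avoid dosing near term because it delays labor.
4. Use proven mothers, since first-time C57BL/6 dams often lose litters anyway. If background permits, use CD-1 or F1 dams.

Start with a few dams and a vehicle control. Agree on checks around term and humane endpoints for dystocia, and look for milk spots within hours of fostering.

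Bring any records of the dead pups on Thursday: empty stomachs suggest a nursing problem, while deaths confined to one genotype suggest an effect of recombination that fostering may not rescue. If survival stays poor, try titrated 4-hydroxytamoxifen for shorter exposure, or postnatal induction if your question allows.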